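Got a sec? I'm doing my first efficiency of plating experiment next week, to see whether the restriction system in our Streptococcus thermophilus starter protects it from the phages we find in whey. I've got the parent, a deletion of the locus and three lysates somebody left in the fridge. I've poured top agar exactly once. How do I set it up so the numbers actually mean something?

The main thing is to regrow your phages on the deletion strain first. Phage last grown on the parent will carry its methylation and escape restriction, making a working system look useless. Pick a single plaque from each lysate, purify it twice, amplify on the mutant and filter. Start now, as this takes several days.

Use M17 with 0.5% lactose and 10 mM calcium chloride, at 42 °C. Hold 0.5% top agar at about 50 °C, mix 3 ml with 200 µl of log-phase culture, and pour immediately onto a warm, dry plate. Practice on a few first. If plaques are tiny, try softer agar.

Spot 10 µl of tenfold dilutions on both strains to find the range. Then make full plates with 100 µl of the useful dilutions, allowing ten minutes with the cells before pouring. Use the same dilution series for both hosts, include phage-free lawns, and count plates with 30 to 300 plaques. Repeat with three independent cultures.

Efficiency of plating is the titer on the parent divided by that on the mutant. A consistent tenfold drop is convincing, and no plaques should be reported as below your detection limit. A value near one means no protection against that phage.

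To clinch it, regrow a plaque from the parent on the parent. It should now plate equally on both, then become restricted again after passage through the mutant. If parent-grown phage plates clearly worse on the mutant, losing the methylase may have switched on a nuclease that cuts methylated DNA. Check by putting the methylase alone back into the mutant, which should restore plating.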